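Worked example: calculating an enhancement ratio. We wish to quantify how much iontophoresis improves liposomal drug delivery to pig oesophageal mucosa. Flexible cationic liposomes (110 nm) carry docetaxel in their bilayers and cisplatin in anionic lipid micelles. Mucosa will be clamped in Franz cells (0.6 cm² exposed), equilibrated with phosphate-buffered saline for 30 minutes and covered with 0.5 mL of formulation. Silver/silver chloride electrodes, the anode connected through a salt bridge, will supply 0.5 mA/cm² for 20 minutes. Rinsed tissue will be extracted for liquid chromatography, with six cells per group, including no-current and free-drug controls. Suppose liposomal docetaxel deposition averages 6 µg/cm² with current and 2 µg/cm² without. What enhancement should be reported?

Cationic liposomes stick to negatively charged mucosa, so some of the extracted docetaxel may be surface-bound material that survived rinsing. Does that undermine the ratio? Both liposomal groups receive the same formulation and rinse, and the quantity being compared is deposition, which includes drug retained at the surface. A shared background would, if anything, pull the ratio towards one, so it cannot create the apparent benefit of current. We can use the means as they stand.

The enhancement ratio is deposition with current divided by deposition from the same formulation without current:

ER = (6 µg/cm²) ÷ (2 µg/cm²) = 3.

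Over the exposed 0.6 cm², these values correspond to 3.6 µg and 1.2 µg of docetaxel, a gain of 2.4 µg per cell. The free-drug controls address the separate question of what encapsulation contributes and do not enter this calculation.

We report that iontophoresis at 0.5 mA/cm² for 20 minutes increased liposomal docetaxel deposition threefold, giving each group's mean and standard deviation (n = 6) alongside the ratio.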